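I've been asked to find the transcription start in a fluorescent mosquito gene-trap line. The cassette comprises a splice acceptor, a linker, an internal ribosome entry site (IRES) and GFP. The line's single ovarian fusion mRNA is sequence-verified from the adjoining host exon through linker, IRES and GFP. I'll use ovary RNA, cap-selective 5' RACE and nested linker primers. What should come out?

Broken RNA posing as a start site is the familiar worry, but cap selection is there to exclude it.

I'm more interested in my reliance on one local feature, since forms that lack it would simply disappear. The lectin IB4 undercounts microglia in mixed cultures that way, showing round cells while branched ones fade into the background. The gene-trap equivalent is splicing to a cryptic acceptor just before the reporter, which strips out linker and IRES but spares fluorescence. An uncharacterised line therefore needs primers inside GFP and a junction established by sequencing.

Here that sequence is already in hand, from the same line and tissue, and the mature message includes the linker. My primers have their sites, and reverse transcriptase won't need to cross the structured IRES.

I expect a product running from the linker through the host exons to the capped end. I'll keep the linker primers, sequence the product and map its first host base.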